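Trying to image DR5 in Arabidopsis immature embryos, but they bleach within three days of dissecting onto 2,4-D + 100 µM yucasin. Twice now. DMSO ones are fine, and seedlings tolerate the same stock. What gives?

Most likely it's the timing. Going straight onto yucasin can kill freshly excised embryos, so give them 24 hours on 2,4-D alone, then transfer to 2,4-D with yucasin or matched DMSO. You'll miss inhibiting the earliest events, but still start about five days before new embryo identity appears.

Why they're so sensitive isn't clear, but they're tiny, wounded and in direct contact with the medium, so seedling tolerance is a poor guide. Your controls argue against the dissection, solvent or a badly contaminated stock.

I'd confirm with one small test, with 15 to 20 embryos per condition:

- After preculture, try 0, 25, 50, 100 and 150 µM, and take the highest dose that stays green and growing at day five. With 2,4-D, expect to need about 50 µM or more.
- Use green, late bent cotyledon embryos throughout, since younger ones are more fragile.
- Plate extra sets straight onto 100 µM, with and without 2,4-D. If only those without it survive, the combination matters too.

If every effective dose still bleaches them, try a 24 hour pulse, or titrate another synthesis inhibitor, such as PPBo or L-kynurenine.

Image 24 and 48 hours after transfer, with propidium iodide to exclude dead cells and a reporter-free control, since dying tissue loses signal and autofluoresces. Bear in mind that 2,4-D activates DR5 itself, so a working dose may barely dim it. Check that dose against embryo formation on living explants too, removing 2,4-D on day 14 and counting a week later.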